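Long nerve branches on an ageing mutant fly's flight muscles are easily read as healthy. The usual stain, however, marks membrane whether or not its synapses are intact, and branches can grow as those connections deteriorate. Any measure of outline will overrate a structure whose usefulness rests on connections that the measure cannot see.

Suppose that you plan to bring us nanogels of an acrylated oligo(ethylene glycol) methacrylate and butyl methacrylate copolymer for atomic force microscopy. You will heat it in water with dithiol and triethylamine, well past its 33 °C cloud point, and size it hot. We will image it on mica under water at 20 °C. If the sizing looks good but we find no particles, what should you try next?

Your size reading, like branch length, gives the outline, while the unseen connections are crosslinks. Trusting it could cost you several sessions trying stickier surfaces for particles that have dissolved. A related copolymer prepared this way comes apart on cooling, probably because the reagents stay outside the collapsed chains. To find out whether yours does too, cool a sample and look for scattering falling to background.

If it falls, remake the batch with polymer, dithiol and amine dissolved together in THF. Start at 0.5 mg/mL polymer, one thiol per acrylate and catalytic triethylamine. Drip the fresh solution into three volumes of vigorously stirred deionized water at 70 °C, and heat for two hours, vented in a hood. Rebook imaging when the particles persist at 20 °C.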